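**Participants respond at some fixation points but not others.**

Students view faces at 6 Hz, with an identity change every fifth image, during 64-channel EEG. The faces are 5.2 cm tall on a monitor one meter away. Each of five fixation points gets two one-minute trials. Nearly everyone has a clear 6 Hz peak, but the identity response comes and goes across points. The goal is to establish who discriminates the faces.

**Likely cause:** These faces span only 3°. At that size and duration, identity responses are weak enough that about six adults in seven fail somewhere. Small faces do not evidently cancel fixation differences, and the 6 Hz peak survives regardless, so it offers no reassurance.

**Remedy:** Record again with faces at least 11.7 cm tall, or 6.7°, where detection levels out, before classifying anyone. If you can repeat only one point, choose just below the nasion. That recommendation is tentative, so try other points for anyone who still misses significance.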